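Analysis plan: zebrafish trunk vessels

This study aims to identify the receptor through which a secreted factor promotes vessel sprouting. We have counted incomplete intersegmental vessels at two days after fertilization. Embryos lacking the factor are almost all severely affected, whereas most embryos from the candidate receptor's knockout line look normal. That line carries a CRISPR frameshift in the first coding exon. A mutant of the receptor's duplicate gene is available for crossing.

We will establish protein loss before testing redundancy, because an early frameshift can leave functional receptor through downstream initiation or alternative splicing. Mutant and wild-type embryos will be blotted during sprouting with antibodies covering the predicted products. If absence is doubtful, we will delete the coding region and verify loss.

The primary analysis will compare penetrance and severity among the verified null, frameshift, factor null and wild type, scored together. A receptor null matching the factor null will explain the gap. Only a persistently milder phenotype will trigger crosses between that null and the duplicate's mutant.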